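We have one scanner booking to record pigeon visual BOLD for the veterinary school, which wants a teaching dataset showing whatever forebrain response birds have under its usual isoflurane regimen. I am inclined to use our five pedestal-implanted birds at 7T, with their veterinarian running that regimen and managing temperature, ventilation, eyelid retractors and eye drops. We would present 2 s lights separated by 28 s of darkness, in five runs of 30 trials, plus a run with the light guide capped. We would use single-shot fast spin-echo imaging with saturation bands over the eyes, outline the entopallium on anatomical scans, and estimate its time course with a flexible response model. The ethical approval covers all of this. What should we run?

Isoflurane may well blunt both the neural response and its vascular signal, so I could come home with very little BOLD. That would argue for another regimen if I wanted the strongest activation, but the school wants to see what happens under its own. A weak or undetectable response is a legitimate result, provided I haven't produced it through the measurement.

For a real response to appear, light has to reach the retina, the circulation has to be able to react, and the images have to register the change. Retractors and drops keep the eyes open and clear, and a dead lamp would be obvious while positioning the guide. The veterinarian's control of ventilation and temperature covers the likeliest physiological drift. Sensitivity is what I am least sure of, since spin echo gives smaller changes than gradient echo. But a pigeon's air-filled skull at 7T would threaten gradient-echo images with severe dropout, and 150 trials per bird provide substantial averaging. The saturation bands suppress eye movement artefacts, and any intrusion into the forebrain would be visible during ordinary setup.

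Nor do I see the analysis hiding much. A flexible model allows for avian or anaesthetic differences in timing, 28 seconds of darkness should allow nearly full recovery, and an anatomical outline stops me from selecting flattering noise. The capped run shows what the equipment and model produce without visual input. Six 15-minute runs mean about 90 minutes of functional imaging per bird, which is reasonable with this support.

I will run the protocol as proposed in all five birds. The school will get each bird's entopallial time course, with its uncertainty and the capped comparison, labelled as the response measured with this sequence under its isoflurane regimen, however small that turns out to be.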